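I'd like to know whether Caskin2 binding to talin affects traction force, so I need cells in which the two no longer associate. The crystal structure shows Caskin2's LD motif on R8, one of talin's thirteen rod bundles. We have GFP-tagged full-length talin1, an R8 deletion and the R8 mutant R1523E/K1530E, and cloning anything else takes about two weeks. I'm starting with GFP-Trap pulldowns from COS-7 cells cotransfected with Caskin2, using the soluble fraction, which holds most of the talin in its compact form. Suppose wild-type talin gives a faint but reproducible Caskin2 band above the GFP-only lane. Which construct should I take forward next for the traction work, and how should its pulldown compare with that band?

The pulldown samples mostly compact talin, whereas traction depends on talin that is opened and under load in adhesions. A faint band therefore reports only the binding available in the soluble state. The crystal structure shows that R8 can hold the LD motif, but does not exclude the other twelve bundles. Several are structurally similar, and LD motifs can bind more than one such surface, so sites hidden in the lysate could become available in adhesions.

That makes both existing mutants hard to interpret. Either might lose the faint band yet still recruit Caskin2 in cells. Deleting R8 could also loosen the compact form and expose other sites, preserving or even strengthening the band. The charge mutant is gentler, but it alters a surface shared with partners such as DLC1, which regulates Rho and hence contractility. Traction could then change for reasons unrelated to Caskin2.

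The faintness itself does not worry me much, since it is reproducible, exceeds the GFP control and fits autoinhibition. Sticking to the beads or tag is already controlled for. COS-7 cells are adequate for testing association, even if traction is measured elsewhere.

Altering the motif on Caskin2 should remove its binding to every bundle that recognises it, while leaving talin's other partnerships intact. That is worth two weeks, given that the available constructs could yield an uninterpretable force result.

I would clone Caskin2 with the motif's talin-facing leucine and aspartate residues replaced by alanine, and compare it with wild-type Caskin2 at matched expression in cells lacking the endogenous protein, keeping talin wild type. I expect its band with full-length GFP-talin to fall below the faint one, to the GFP-only level. Because that window is narrow, my one check would be loss of proximity labelling by talin in adherent cells. I am fairly confident in this choice of construct, and only moderately sure that no second Caskin2 contact will remain.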